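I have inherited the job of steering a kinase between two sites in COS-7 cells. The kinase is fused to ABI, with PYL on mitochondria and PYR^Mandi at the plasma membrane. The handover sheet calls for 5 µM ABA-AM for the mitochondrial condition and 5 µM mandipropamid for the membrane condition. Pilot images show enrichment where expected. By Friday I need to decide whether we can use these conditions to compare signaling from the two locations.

I should lower ABA-AM to about 200 nM and check both destinations. At 5 µM it also weakly activates the supposedly ABA-insensitive PYR^Mandi, despite competing PYL, so my "mitochondrial" signal could partly come from the membrane. Mandipropamid does not detectably activate PYL. At the lower dose I expect under 10% off-target binding, with mitochondrial recruitment preserved. The evidence for that dose is limited, so I will titrate downward, measure ABI colocalization with each anchor before and after treatment, and keep a dose that gives useful recruitment with tolerable leak.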